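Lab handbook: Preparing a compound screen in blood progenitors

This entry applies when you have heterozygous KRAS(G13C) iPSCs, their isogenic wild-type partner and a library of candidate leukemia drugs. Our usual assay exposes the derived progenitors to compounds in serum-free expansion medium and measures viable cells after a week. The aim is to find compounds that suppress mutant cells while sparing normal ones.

1. Plate equal numbers of sorted lineage-negative CD34+CD43+ cells, because mutants produce progenitors less efficiently.
2. Before adding drugs, pilot SCF plus FLT3L, that pair plus IL-3, and all three plus TPO. This step matters most. Mutants cycle and survive better in the lean pair but fall behind with IL-3, so expansion medium alone can mimic selective killing.
3. Count with beads, using cells = viable events × beads added / bead events. Check whether IL-3 takes the mutant-to-wild-type ratio below one. Repeat across differentiations, because the evidence comes mainly from one donor and other labs report mixed outcomes.
4. Measure EdU uptake and Annexin V/7-AAD staining separately, retaining dying cells, to explain the counts. BCL-xL cannot substitute, since it can be high in the survivors of a losing population.
5. Screen in rich medium if poor viability makes lean wells too variable.
6. Divide each treated count by the vehicle count for the same genotype and medium. Otherwise, an inactive compound may get credit for the mutant's existing disadvantage.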